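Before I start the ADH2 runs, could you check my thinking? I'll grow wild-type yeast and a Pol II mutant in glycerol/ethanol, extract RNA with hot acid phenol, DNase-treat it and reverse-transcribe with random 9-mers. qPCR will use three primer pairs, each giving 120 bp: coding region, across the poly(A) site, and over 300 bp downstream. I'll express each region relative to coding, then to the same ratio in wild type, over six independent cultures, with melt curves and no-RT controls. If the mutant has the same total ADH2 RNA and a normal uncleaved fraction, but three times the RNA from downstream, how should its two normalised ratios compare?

You should get about 1 for the poly(A)-spanning ratio and about 3 for the downstream ratio. Coding signal is unchanged, and only uncleaved RNA can template the spanning product, so just the downstream value rises.

Could unequal primer efficiencies distort that? They would if you were comparing amplicons directly to get absolute proportions, but each pair is compared with itself in wild type, so its constant bias cancels. What remains is a small error in the fold change: a pair running at 90% efficiency, treated as perfect, would turn 3 into roughly 3.3. That leaves the pattern intact, so I'd go ahead and read it as normal cleavage with more downstream RNA.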